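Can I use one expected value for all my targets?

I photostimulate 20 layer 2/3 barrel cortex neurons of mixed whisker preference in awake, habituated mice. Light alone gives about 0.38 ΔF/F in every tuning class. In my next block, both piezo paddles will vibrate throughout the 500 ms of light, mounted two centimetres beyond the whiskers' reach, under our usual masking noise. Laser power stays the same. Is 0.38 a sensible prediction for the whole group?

Yes, use 0.38 for all of them. Tuning matters when actual whisker input coincides with the light. Then well-driven contralateral cells give about the sum of their separate responses, while untuned and oppositely tuned cells come in roughly 0.1 ΔF/F below theirs.

Your paddles cannot reach the whiskers, so they supply neither touch-evoked excitation nor the inhibition that accompanies it. Ordinary addition gives 0.38 + 0 = 0.38. Average the targets together and compare that mean with your light-only trials, just as you normally would.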